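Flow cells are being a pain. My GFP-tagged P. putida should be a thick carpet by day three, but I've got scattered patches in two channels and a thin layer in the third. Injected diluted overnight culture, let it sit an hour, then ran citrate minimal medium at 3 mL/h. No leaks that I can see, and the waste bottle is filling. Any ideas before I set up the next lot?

Your biofilm may have formed and then left. P. putida disperses readily when carbon runs short or flow stops, so day three can be past its peak. Image just after starting the flow, then twice daily, and match what you see to these causes:

- Good coverage followed by widespread loss suggests dispersal. Keep the pump running during imaging, check the citrate concentration against a recipe that has worked, and consider an earlier endpoint.
- Sudden bare tracks point to bubbles, which would also explain the differences between channels. Use bubble traps and bring the medium to running temperature beforehand.
- Sparse cells from the start mean poor seeding. Try exponential cells at an OD600 of 0.05 to 0.1, with the coverslip facing down for the attachment hour.
- Cells that attach but barely grow suggest a medium problem or leftover bleach. Flush thoroughly, and check that the same medium, including iron and trace metals, supports growth in a tube.

Before dismantling this lot, look in transmitted light, since weak or lost GFP can make a carpet look patchy. Collect each outlet separately for 20 minutes too. You should get 1 mL apiece, and a filling waste bottle can hide one stalled channel. If everything checks out, run a fresh freezer streak beside the untagged parent.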